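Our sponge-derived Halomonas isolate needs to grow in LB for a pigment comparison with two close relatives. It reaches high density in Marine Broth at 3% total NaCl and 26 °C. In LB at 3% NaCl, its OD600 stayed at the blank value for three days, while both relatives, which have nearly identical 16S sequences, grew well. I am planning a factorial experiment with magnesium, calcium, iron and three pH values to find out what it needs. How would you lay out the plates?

Begin with a much smaller experiment in which only NaCl changes. Growth at 3% in Marine Broth does not show that 3% is enough in LB, where Halomonas often needs more. The reason is unknown, although losing the other marine salts lowers total salinity and may contribute. Your relatives offer little reassurance, because 16S similarity predicts this behaviour poorly.

Make unsupplemented LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre. More often than not, this fixes a failure like yours. Set up a fallback with 20 g total NaCl and a Marine Broth viability control. Preculture at 28 °C, waiting up to 14 days if you start from the freezer.

If growth appears, confirm it by passage in the same medium. Then run replicate curves for all three strains from OD600 0.05, blanking each salt level separately, and choose using both growth rate and maximum OD600. Save the factorial design for use if 2%, 3% and 8% all fail. Magnesium might help, but nothing yet shows it is required.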